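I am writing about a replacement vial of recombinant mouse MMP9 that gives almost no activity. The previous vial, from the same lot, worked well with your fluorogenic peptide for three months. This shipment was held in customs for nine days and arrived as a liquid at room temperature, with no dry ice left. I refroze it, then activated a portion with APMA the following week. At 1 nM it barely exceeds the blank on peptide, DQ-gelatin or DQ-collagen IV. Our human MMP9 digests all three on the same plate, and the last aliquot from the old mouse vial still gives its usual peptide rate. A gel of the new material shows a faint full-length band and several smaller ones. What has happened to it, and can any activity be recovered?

The enzyme has most likely degraded during its nine days in customs, probably by activating and digesting itself once warm. The smaller bands fit that explanation, and your controls show that the assay and the lot are sound.

Useful activity is very unlikely to be recoverable. More APMA cannot repair cleaved protein, and using more enzyme would give unreliable results from a mixture of fragments.

Request a replacement, sending the lot number, tracking record, gel image and comparison with the old vial. Ask for dry ice replenishment in transit, or lyophilized material if available, and have the customs paperwork ready before dispatch.

On arrival, store single-use aliquots at minus 80°C and compare the peptide rate with your recorded value for the old vial. Do not judge the replacement on DQ-collagen IV, since even healthy mouse MMP9 may give no signal on this human collagen at 1 nM.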